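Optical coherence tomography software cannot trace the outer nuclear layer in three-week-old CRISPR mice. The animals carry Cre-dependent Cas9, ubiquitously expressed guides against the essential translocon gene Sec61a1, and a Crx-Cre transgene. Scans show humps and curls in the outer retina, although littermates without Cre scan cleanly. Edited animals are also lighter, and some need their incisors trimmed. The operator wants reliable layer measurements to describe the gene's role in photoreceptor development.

**Likely cause.** Editing may extend beyond the neural retina. Cas9 stays on wherever Cre has removed its stop cassette, so driver specificity matters just as it does with a floxed gene. The 12-kb Crx promoter transgene is active in the retinal pigment epithelium (RPE) and some brain regions, where Sec61a1 is also needed. Curled layers accompanied by poor growth and bad teeth should prompt a driver check.

Tracing the scans by hand would only measure a defect of uncertain origin. Electroretinography cannot settle it either, because photoreceptor editing alone could eliminate the response.

**Remedy.**

1. Identify the Cre construct from the supplier's records. If it is the 12-kb transgene, replace it with the 219-kb bacterial artificial chromosome line, BAC-Crx-Cre.
2. Test the replacement with a tdTomato reporter. Photoreceptors should be positive and the RPE negative. Check bipolar cells, which also express Crx.
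3. Rebuild the cross with the same Cas9 and guide alleles, keeping Cre-negative littermates as controls.
4. Immunostain sections for the target. Editing can be mosaic, and protein from the inner retina can hide its loss in a lysate.
5. Examine lamination on postnatal day 9, using histology because the eyelids are still closed. Add electron microscopy of basal bodies, connecting cilia, and new discs.
6. Move scans and electroretinograms to about day 15, and section eyes at about day 17. Later measurements may reflect little except cell loss.
7. Track body weight and tooth alignment through weaning.

**Interpreting the repeat.** Smooth layers with absent outer segments support a requirement in outer segment assembly. If everything looks normal, check editing efficiency and paralog compensation.

This advice is extrapolated from floxed alleles of a single gene pair. RPE damage is a plausible but unproven cause of the curls, so stain the RPE in the original animals to see whether it lost the protein.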